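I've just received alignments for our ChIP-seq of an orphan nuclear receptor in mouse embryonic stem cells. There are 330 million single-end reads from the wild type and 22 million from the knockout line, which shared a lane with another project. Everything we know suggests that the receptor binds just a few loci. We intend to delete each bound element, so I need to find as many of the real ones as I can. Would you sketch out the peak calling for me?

Build your list from subsets of the wild-type reads. At fifteen times the control's depth, relying on MACS2's own scaling can hide around half of a sparse factor's sites.

1. Measure fragment length, L, by cross-correlation.

2. Before removing duplicates, sample about 26 million reads five times, using `samtools view -b -s 21.08` and a new integer seed each time.

3. Call every subset, and the full file, against the knockout at q = 0.05. Evidence for the loss is slim, so let this comparison decide. If the full file gives fewer peaks, work from the subsets.

4. Check for overlooked sites by rerunning the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`. Keep peaks that consistently pass pairwise irreproducible discovery rate analysis at 0.01.

5. If those disagree with the default subset calls, try other depths and seek a stable list.

6. Inspect tracks near related genes, flagging manual additions separately.

Before deleting anything, verify each element by ChIP-qPCR against the knockout, since resampling preserves library artifacts.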